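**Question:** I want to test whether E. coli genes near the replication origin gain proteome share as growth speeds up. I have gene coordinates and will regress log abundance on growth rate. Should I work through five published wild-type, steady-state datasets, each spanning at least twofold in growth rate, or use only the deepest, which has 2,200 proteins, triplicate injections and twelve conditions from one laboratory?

**Best answer:** With the deepest alone, all your error bars would come from inside one study. Whatever a study holds constant adds nothing to its scatter, so an estimate can look tight and still jump when someone starts afresh. Brain imagers meet this with a denoiser that starts randomly: rerunning it can reverse a ranking of pipelines, yet resampling participants from one run gives no warning.

Your single run is one laboratory's measurements and choice of media. E. coli slopes often change sign between studies, probably through some mixture of noise and real regulation. The decline from origin to terminus is weak, so one dataset can erase it or turn it upside down, and you could reject a real trend.

Use all five. Convert them to copy fractions and regress ln(fraction) on growth rate within each, so that laboratory offsets can't pose as growth effects. For genes present in at least three, combine the slopes k as Σ(k/SE²)/Σ(1/SE²), where SE is each slope's standard error. Then rebuild this consensus from about 100 random subsets of conditions at each of several sizes. If the correlation with position is still strengthening at full size, report it as a probable underestimate.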